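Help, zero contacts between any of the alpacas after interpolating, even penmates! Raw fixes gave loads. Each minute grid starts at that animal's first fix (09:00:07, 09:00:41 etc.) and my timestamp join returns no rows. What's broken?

Your grids are offset. One alpaca is always at seven seconds past the minute and another at 41, so an exact timestamp join never finds a match. Interpolate everyone from the raw fixes onto one shared grid.

- Build a single sequence of whole minutes in UTC (09:00:00, 09:01:00 and so on) covering the study.
- Estimate each animal's position at those times, only between its own first and last fix. Leave long gaps empty, say anything over two or three normal fix intervals, so you don't invent contacts.
- Join on those timestamps and calculate distances in metres, using projected coordinates such as UTM.

Avoid just rounding the existing timestamps, since that treats positions from different moments as simultaneous.

Test one pair of penmates first. A complete day should give 1,440 joined rows before you apply the distance threshold. If you interpolate with a movement model, also check each pair's contact rate against the raw one at the original fix interval, since smoothing animals separately can nudge companions apart.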